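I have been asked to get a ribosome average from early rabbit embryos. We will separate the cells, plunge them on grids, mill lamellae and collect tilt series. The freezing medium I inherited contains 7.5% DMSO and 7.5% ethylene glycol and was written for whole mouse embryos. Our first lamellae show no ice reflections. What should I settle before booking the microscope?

Clean ice cannot tell me whether I have too much cryoprotectant, and any excess weakens the protein contrast that alignment needs. Isolated 6/8-cell mouse blastomeres vitrify reliably in 2.33% each of DMSO and ethylene glycol, about a third of my inherited dose, while 1.75% each falls short. Rabbit cells may need a different amount, especially if they are larger than 35 µm. I will therefore plunge well-spaced cells at concentrations on both sides of 2.33%, keep the lowest that consistently gives vitreous lamellae, and compare contrast at matched thickness and defocus.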